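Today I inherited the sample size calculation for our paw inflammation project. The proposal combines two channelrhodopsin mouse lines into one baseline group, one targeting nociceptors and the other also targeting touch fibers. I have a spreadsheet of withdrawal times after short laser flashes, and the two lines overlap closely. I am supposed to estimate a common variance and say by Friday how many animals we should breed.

A common variance assumes these lines behave alike, and I only know that for flashes, which force afferents into synchrony. Slowly increasing light could separate them sharply. Before pooling, I'll request at least seven identical 15 s linear ramps per mouse, counterbalanced with flashes and ended at withdrawal, with nonresponses censored. I'll compare the lines on each animal's median latency and SD/mean, because similar medians can hide erratic responding. Separation isn't guaranteed, as the evidence is slim, but if either measure differs, I'll size the groups separately.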